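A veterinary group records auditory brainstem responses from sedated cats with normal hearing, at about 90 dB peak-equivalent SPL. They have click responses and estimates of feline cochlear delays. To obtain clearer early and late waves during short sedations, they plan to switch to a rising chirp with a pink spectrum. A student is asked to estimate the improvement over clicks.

A hasty estimate would credit the chirp with perfect realignment, subtract nothing, and so risk overstating the benefit.

Question 1. What might need subtracting?

Answer. Part of the basal response may be lost. Intense low tones spread to the base, and a chirp delivers them before that region's own frequencies, probably desynchronizing the two drives. In humans, pink weighting appears to magnify this loss while leaving the percentage apical gain about the same. White chirps thus offer more benefit even for wave V, and pink ones do little for wave I. Support is limited even in people, so the cats need their own measurement.

Question 2. How should it be measured?

Answer. Make white and pink chirps, each with a click matched in energy and magnitude spectrum. Use feline delays in place of the human 4.54 × f^(−0.436) ms, with f in kHz. At the intended level, record every stimulus in quiet and in spectrally matched highpass noise. The human cutoffs are 0.5, 1, 2, 4 and 8 kHz, and cats need higher ones too. Subtract consecutive responses to get bands for both stimulus types, since moving click bands in time cannot expose a loss. Align click with chirp in each band and integrate absolute amplitude around each wave, replacing the human windows of 2–5 and 5–9 ms with feline ones. Calculate 100 × (chirp − click)/click and bootstrap over cats. Negative basal values rule out pure synchronization. Check that the bands explain the overall response before choosing a spectrum.

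Question 3. If wave I barely grows, should the sweep be retimed?

Answer. First ask whether the interval between the early and late waves falls steadily with band frequency, and whether summing on average early-wave rather than late-wave latencies enlarges wave I. If neither holds, retiming is unlikely to help. Alignment tailored to each cat must be verified on held-out trials, because noise peaks can line up too.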